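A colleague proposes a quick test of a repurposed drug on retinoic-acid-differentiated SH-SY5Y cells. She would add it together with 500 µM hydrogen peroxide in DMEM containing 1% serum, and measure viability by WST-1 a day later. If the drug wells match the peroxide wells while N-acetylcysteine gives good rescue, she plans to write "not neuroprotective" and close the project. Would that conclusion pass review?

It would go beyond her data, which would show only that no protection was detected in that medium at that injury level. Carnosic acid fails this very assay, yet protects the same cells from the same dose in Neurobasal/B27, where viability falls about twice as far. Her control offers no assurance, because N-acetylcysteine rescues under both conditions. Whether her drug behaves like carnosic acid is something she has to measure.

The essential revision is a parallel arm in serum-free Neurobasal-A with 0.4% antioxidant-free B27, started one day before exposure. Both arms need a short peroxide series around 500 µM, a 5 µM carnosic acid reference, and wells with vehicle only, drug only and no cells. She should add LDH release to assess membrane damage.

For each readout and medium, she should set peroxide alone to 0% protection and uninjured vehicle to 100%, then compare the drug's scores and confidence intervals where the two arms are equally injured. The project should stay open if the drug protects in either arm.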